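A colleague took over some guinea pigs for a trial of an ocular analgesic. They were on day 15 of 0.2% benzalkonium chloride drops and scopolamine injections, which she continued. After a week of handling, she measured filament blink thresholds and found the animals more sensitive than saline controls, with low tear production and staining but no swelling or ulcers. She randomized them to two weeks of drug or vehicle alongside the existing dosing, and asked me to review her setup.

A hasty verdict that she took her baseline after only one week would be wrong, because it would count from the handover. The relevant clock starts with the first inducing dose.

Early baselines do mislead in this model. Around day 10 of exposure, the damaged cornea hardly responds to touch, and its later swing to hypersensitivity becomes tangled with any drug effect. But her animals arrived on day 15, which puts her measurement on day 22. Her examination also showed what is needed for enrollment: edema and ulcers were absent, dryness persisted, and sensitivity exceeded that of controls. Further waiting would only add discomfort.

I told her to keep the baseline and allocation and begin treatment as planned, with both inducing agents running. At each visit she should record spontaneous blinking and eyelid opening before using the filament, and test drug, vehicle and saline groups together. If vehicle animals stay hypersensitive while treated animals approach normal with no corneal worsening, she can read that as analgesia.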